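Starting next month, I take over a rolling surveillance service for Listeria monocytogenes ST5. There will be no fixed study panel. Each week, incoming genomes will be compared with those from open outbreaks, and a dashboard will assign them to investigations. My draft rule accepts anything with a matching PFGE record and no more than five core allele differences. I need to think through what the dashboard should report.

I should assign by clade and let the five-allele rule merely nominate candidates. In ST5, an isolate without a known link can match by PFGE and be closer to outbreak members than some are to each other. Receiving genomes weekly does nothing to change that. Nor would a core genome UPGMA display protect me, since it can nest such an isolate within the outbreak, and a minimum spanning tree can hide the boundary.

Each nomination should trigger a fresh neighbor-joining tree, which can recover the separation from the calls already stored. I'll specify assembly-based or summary calls and pairwise omission of missing loci, because assembly-free calls alone can still give the wrong placement. For context, each outbreak needs its cases, around fifty source isolates, unrelated PFGE matches and an ST5 outgroup.

A whole-genome MLST or SNP phylogeny will follow for confirmation. I'll set the dashboard to display "candidate" on arrival, and allow "member" only after that phylogeny supports inclusion and an epidemiologist has weighed the exposure and traceback records.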